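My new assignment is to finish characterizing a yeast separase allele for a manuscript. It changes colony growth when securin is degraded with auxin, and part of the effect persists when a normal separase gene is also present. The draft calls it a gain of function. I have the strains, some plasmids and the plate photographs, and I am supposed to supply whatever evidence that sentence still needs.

What would a known gain of function look like on these plates? My instinct says rescue, since cells without securin activate separase poorly. But degradation is incomplete, and partly depleted cells can have the opposite problem of too much active enzyme.

So I need an unambiguous increase for comparison. I'll put wild-type ESP1 on a centromeric plasmid into the degron strain and test it against vector alone, at an auxin dose that permits a little growth. Only if that extra copy does harm will I take poorer growth to mean higher activity and healthier growth to mean lower activity. I'll also blot for residual securin across a synchronous cycle.

The partial dominance doesn't establish the claim. Total activity matters, so weak alleles can show through in heterozygotes too. A better test is to add copies alongside normal ESP1, expecting the damage to increase from weak to wild-type to hyperactive.

Support for this approach is narrow, covering phosphosite alleles in one background at 25°C, so I'll recalibrate whenever conditions change. The manuscript can claim altered activity in cells, but not altered catalytic rate.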